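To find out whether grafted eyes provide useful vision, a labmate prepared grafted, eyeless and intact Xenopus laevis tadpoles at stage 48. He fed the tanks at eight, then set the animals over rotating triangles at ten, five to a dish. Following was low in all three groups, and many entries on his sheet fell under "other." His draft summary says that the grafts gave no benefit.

He should repeat the test after 24 hours without food, moving all three groups into clean medium at ten the previous day and omitting the eight o'clock feed. Recently fed tadpoles often stop swimming, so even those with good eyes land under "other." With intact controls also scoring poorly, this run cannot judge the grafts, and deleting those entries would leave little data. A meal beforehand suits avoidance training, but here it should wait until scoring ends. The one-day interval is a rule of thumb, so he should verify that most animals are active and well.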